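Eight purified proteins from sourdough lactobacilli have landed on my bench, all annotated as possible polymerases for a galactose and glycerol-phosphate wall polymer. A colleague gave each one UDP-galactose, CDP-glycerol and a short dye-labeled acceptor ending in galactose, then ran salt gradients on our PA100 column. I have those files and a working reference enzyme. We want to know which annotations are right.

What would a weak positive look like? It would add only a few repeats, and that is exactly what this column can miss. The two residues tug retention in opposite directions, galactose earlier and glycerol-phosphate later. A chain can gain at least five repeats, with all their charge, and still sit almost on top of the acceptor. I therefore can't reject any protein on an unmoved peak, and a gentler gradient may not rescue the assay. PAGE will have to decide.

Before trusting the gel, I need to see it separate known short products from the acceptor. I'll build those one residue at a time, alternating reference-enzyme mutants that each have one functional transferase domain and filtering off the protein between additions.

For the assays I'll begin at 25–50 nM protein, 50–250 µM acceptor and 5 mM of each donor, then refine with a reference time course. Protein stays low because these enzymes can initiate chains on their own. My controls will be the wild-type reference, no protein, no acceptor and each donor separately.

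After quenching, I'll dilute each sample with its own volume of 2 M sucrose and run 25% gels, always with plain acceptor alongside. I'll capture the dye signal first, since it should reveal small products and ignore unlabeled polymer. Then comes the better-established Alcian blue and silver stain. A positive needs an acceptor-dependent ladder or smear that neither starting material nor one transfer explains.

Borderline proteins go back to HPLC with CDP-glycerol alone. My acceptor ends in galactose, so I expect a later peak, though that only proves one addition. For polymerization I can try a hundredfold donor excess overnight and look for late material.

The retention evidence comes from one polymer family on this column type. I'll inject the standards to learn how far the overlap extends with our acceptor.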